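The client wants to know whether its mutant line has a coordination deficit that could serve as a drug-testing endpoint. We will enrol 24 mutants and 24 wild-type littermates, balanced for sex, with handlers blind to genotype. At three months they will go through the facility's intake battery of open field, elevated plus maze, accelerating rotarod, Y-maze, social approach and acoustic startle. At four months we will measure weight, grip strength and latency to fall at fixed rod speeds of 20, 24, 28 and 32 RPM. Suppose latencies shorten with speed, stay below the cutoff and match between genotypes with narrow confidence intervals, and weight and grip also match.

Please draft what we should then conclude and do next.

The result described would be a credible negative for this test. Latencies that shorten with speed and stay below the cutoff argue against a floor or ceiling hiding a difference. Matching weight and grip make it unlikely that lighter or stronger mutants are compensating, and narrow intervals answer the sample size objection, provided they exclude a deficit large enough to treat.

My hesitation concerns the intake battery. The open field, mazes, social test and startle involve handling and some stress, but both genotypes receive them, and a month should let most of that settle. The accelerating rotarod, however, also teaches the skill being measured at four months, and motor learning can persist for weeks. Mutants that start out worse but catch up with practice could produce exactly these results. What measurement would show how these mice cope with high fixed speeds without that lesson? Nothing in the schedule does. The intake records come from younger animals on a rod that starts slowly and lets them learn as it speeds up. A gap there would be informative, but a match could not show that untrained mutants would manage 32 RPM at four months. Equal exposure is no protection either, because the genotypes may benefit unequally.

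I would therefore write: "After earlier accelerating rotarod testing, the genotypes did not differ detectably at fixed speeds. This leaves open a deficit offset by practice, but does not demonstrate one."

Before the client decides, test rod-naive mutants and littermates at four months on the same protocol, ahead of any other motor task. If they also match closely, advise against this endpoint at that age. If the mutants fall sooner, report a deficit that appears sensitive to practice, and plan drug testing around each animal's first session.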